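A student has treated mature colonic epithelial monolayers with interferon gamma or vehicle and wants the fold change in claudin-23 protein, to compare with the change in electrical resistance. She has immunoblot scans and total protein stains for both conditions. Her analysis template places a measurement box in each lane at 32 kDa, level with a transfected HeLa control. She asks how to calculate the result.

A gel separates whatever survives sample preparation. If n claudin subunits of mass m stay together, they appear at roughly n × m. Transfected claudin-23 can thus run at 32 kDa while native protein runs near 130 kDa, probably as an oligomer. Boxes at 32 kDa would then compare backgrounds.

Because that high position is thinly documented, locate the signal experimentally. Image whole lanes and select bands that two independent knockdowns reduce relative to a non-silencing control. With S as their summed, background-subtracted intensity and T as total protein, fold change = (S/T)treated ÷ (S/T)vehicle.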